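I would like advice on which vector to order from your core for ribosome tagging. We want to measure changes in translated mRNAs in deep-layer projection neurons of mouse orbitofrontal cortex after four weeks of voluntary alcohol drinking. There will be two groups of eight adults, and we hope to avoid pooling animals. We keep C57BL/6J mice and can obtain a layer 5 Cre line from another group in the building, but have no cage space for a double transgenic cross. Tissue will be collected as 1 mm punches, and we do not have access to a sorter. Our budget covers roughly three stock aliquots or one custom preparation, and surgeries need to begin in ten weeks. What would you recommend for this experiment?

I recommend a stock Cre-dependent ribosome tag, such as AAV5-FLEX-EGFP-L10a, injected into the layer 5 Cre mice. It needs no double transgenic or sorter, and a custom preparation would consume your budget and pilot time. FLEX-Rpl22-HA is equally suitable if that is what is in stock. Buy one aliquot now and reserve a second from the same lot, keeping the remaining money for a fallback.

First, ask which line it is and whether sixteen matched adults plus pilots will be available. Rbp4-Cre labels layer 5 projection neurons broadly, but other drivers select subtypes or are sparse in frontal cortex.

I would use the ten weeks as follows:

- Inject four pilot mice bilaterally now, with 300 to 400 nl per side at about 3 × 10^12 vg/ml, near AP +2.6, ML 1.2 and DV -2.6 mm from bregma.
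- At three to four weeks, check laminar expression in one and immunoprecipitate the other three individually, combining each animal's left and right punches. Include an injected Cre-negative mouse to measure background.
- Homogenize cold with cycloheximide and RNase inhibitor, saving 5 to 10% as input. Expect low nanogram yields, so use a Pico chip and a low-input library kit.
- Proceed without pooling if each mouse gives at least about 1 ng with a RIN above 7, well above background, with layer 5 markers enriched and Gad1 and glial transcripts depleted.

If the line is sparse or unavailable, spend the third aliquot on AAVretro-Cre and use your C57BL/6J mice. Injecting it into dorsal striatum should label plenty of orbitofrontal neurons, although the population is then defined by its target and includes some upper-layer cells.

For the main study, start drinking one to two weeks after surgery and balance the groups across processing batches. Collect everyone at the same interval after the last alcohol access, because acute withdrawal itself changes translation.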